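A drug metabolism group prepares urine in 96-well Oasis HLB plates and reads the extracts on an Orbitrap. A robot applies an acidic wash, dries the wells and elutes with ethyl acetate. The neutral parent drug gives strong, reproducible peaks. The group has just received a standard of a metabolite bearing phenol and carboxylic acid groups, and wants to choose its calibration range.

Peak area equals amount × instrument response × matrix factor × recovered fraction. A spike added after extraction escapes only the last term, so dividing the area of an equal spike added beforehand by its area isolates recovery. That fraction depends on both compound and sorbent, so the parent's value cannot be borrowed. Here HLB might deliver only a tenth of a phenolic acid that Bond Elut Plexa delivers almost entirely, while polar neutrals can behave oppositely. This pattern is thinly documented. Measure the ratio in triplicate for both compounds on both sorbents before choosing calibrators.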